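Substances that move alike in a separation tend to be recorded as whichever one the analyst expected. After DNA damage, for example, some cells make FRNK, a protein identical to the tail of focal adhesion kinase. On a blot it passes for a fragment of that kinase, and even perfect band measurements would report new synthesis as breakdown.

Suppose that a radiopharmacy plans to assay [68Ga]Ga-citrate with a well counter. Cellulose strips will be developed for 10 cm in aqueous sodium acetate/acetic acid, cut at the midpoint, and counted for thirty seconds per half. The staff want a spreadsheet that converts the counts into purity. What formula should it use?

The upper half corresponds to the blot's band, and the counter, like the antibody, responds to either possible occupant. On cellulose in aqueous acetate, free gallium can separate into portions near Rf 0.2 and 0.95, the second accompanying the product. Cutting should be no better than scanning at distinguishing them, so the spreadsheet could approve impure batches. No correction factor is available, because the migrating fraction is not established.

The formula therefore needs a verified separation first, particularly as laboratories disagree about this behaviour. Change to iTLC-SG in acetate, run eluate and product separately, and count 1 cm slices. Eluate should appear only near Rf 0.1, and product near 0.9. If so, cut routine strips in half and calculate purity as 100 × upper counts / total counts, corrected for background and decay. Report colloid from the origin of a second iTLC-SG strip run in acid-citrate-dextrose, without subtracting it again.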